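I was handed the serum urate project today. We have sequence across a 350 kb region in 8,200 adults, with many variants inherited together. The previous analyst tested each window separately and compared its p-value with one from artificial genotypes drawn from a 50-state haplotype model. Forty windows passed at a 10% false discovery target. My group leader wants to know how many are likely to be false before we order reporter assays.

I cannot just answer four. These controls are hidden Markov model knockoffs, which can overshoot the target with marginal p-values, even at 50 states. Keeping only common variants is no protection. Probably null windows absorb more signal from linked causal variants than their knockoffs do. Sequential regression knockoffs tend to hold the target better, but I must validate generator and score together.

1. I will cluster tightly linked variants and interpret each cluster as a unit.
2. I will regress each dosage in turn on nearby correlated variants outside its cluster and their existing knockoffs. Fitted values plus permuted residuals give its knockoff.
3. I will generate M = 5 sets jointly, which steadies selection and lowers the minimum number of discoveries from 1/q to 1/(Mq).
4. I will compute T = −log10(p) identically for real and knockoff windows, adjusting for ancestry principal components because knockoffs do not remove stratification.
5. Each window's margin is its largest T minus the median of the rest. Among margins of at least t, R counts real winners and K counts knockoff winners. I will select real winners at the smallest t with (1 + K)/(M × max(1, R)) ≤ q, here 0.10.

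Calibration decides what I can report. Correlations across clusters should survive replacing one variant with its knockoff. I will also simulate hundreds of traits on our genotypes, with known causal variants and realistic effects, run everything, and average the fraction of selected windows lacking a causal variant, scoring empty selections as zero. I will repeat this at several distance tolerances, since false windows may adjoin true loci. Permuting urate would leave no signal to leak and would reveal nothing about this.

If calibration holds, I will quote 0.10 times the new count as approximate. No general factor corrects the old list, so if we keep it, I will give its simulated rate or call 10% nominal and possibly too low.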